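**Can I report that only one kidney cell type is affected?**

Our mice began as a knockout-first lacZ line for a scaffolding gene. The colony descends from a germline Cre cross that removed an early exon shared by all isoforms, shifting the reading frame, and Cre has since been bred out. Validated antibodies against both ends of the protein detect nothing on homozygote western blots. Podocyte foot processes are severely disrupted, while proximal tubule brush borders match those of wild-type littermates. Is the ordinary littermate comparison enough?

**Best answer**

Yes, go ahead with the littermate comparison.

The time to hesitate is when a line relies only on an intronic trapping cassette. The coding exons then survive, and some transcripts may splice past the cassette. The resulting protein can sustain a tolerant cell type while a sensitive one fails, making a shared requirement look selective. Such a line needs checking against a verified germline deletion.

Your colony already carries that deletion. Although it started as a trap and retains lacZ, the Cre cross removed an essential early exon from every cell, and your blots confirm that the protein is lost. Skipping the cassette cannot put the exon back, so you have no reason to build another allele.

Score both structures blind to genotype, treat each mouse as the unit of analysis, and give effect sizes with confidence intervals. If the tubule interval excludes a change that would matter, report that the gene is needed for normal foot processes but is dispensable for brush border structure at the age examined.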